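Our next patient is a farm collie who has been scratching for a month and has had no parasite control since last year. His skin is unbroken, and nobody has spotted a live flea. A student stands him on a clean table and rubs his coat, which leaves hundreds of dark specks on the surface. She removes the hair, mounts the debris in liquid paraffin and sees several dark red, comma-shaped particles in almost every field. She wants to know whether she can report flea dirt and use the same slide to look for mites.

She can do both. Think back to when a paraffin mount lets us down. It happens when a dog's brushings contain just one or two small fragments of flea dirt, which are easily overlooked among the other debris. With a sample like that, we divide the material while it is dry, test half on wet blotting paper for reddish halos, and accept a positive from either half.

But look at what this student has. There are hundreds of specks on the table and characteristic particles all over the slide. With this much dirt, either test usually suffices, and hers is already positive. A paper test could not change the report, whichever way it came out. Nor is she relying on the naked eye, since she has checked what the specks are.

So she carries on as usual. She lowers the condenser, uses moderate light and scans the whole coverslip in rows at ×40 total magnification for mites and eggs. She records flea dirt as present, notes any mites, and the collie starts flea control.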